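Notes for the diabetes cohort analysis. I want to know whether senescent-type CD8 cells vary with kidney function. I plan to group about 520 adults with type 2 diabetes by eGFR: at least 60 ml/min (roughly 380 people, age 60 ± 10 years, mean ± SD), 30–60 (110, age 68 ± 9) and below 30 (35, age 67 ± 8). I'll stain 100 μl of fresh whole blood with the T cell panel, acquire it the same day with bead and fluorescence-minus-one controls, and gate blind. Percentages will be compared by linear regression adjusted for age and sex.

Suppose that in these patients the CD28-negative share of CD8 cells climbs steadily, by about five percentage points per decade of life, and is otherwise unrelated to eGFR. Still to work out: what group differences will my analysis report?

Your lower-eGFR groups are eight and seven years older than the reference group, so at five points per decade their raw CD28-negative shares should be about 4 and 3.5 points higher. The question is whether regression removes all of that.

Linear adjustment relies on a roughly straight age relationship, accurately measured age and enough overlap between groups to avoid extrapolation. Your cohort has all three. The climb is steady by assumption, age is known almost exactly, and with standard deviations of eight to ten years, all groups contain plenty of people in their sixties and seventies. Leaving even a two-point artifact would require the model to miss half the age effect, which is implausible with age entered continuously. The correlation between age and group costs only a little precision.

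The method also suits unbounded measurements with similar scatter across groups, whereas yours are percentages that vary widely, partly with cytomegalovirus status. This would matter if values piled up near zero or 100%, but CD28-negative shares in older adults usually spread across the middle of the range. Cytomegalovirus could create a group difference if it tracked kidney function independently of age, but your supposition excludes that, so here it adds scatter. Assuming a residual standard deviation of roughly 15 to 20 points, the 95% intervals against the reference group would be about ±3 to 4.5 points for the middle group and ±5 to 7 for the lowest.

Your analysis should report adjusted group differences near zero, most likely nonsignificant, with an age coefficient near 0.5 points per year. The modest excess in the unadjusted means will disappear on adjustment, apart from sampling noise. Keep age in years and report the intervals, since the 35-person group cannot exclude a difference of a few points.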